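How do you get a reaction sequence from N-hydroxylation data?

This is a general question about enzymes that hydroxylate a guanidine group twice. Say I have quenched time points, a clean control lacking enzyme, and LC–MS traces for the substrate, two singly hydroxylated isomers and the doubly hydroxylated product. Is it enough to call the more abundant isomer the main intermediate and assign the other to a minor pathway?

Best answer: No, because abundance does not tell you whether a compound came before or after the final product. Dihydroxyguanidines such as Nδ,Nω-dihydroxyarginine can decay to singly hydroxylated forms by themselves. Your minor pathway could therefore be product breakdown, which a control that never forms product will miss.

The most useful check is to let your samples get old. Take a first reading directly after quenching and deproteinizing, following each isomer through its own validated MS/MS fragment. Store the same solutions at room temperature and take further readings after some hours, one day and seven days, all relative to an internal standard. An isomer that builds up while the dihydroxy compound drains away is being formed without enzyme.

That does not prove the enzyme never makes it, since decay over days may contribute little within hours. The evidence behind this warning also comes from just one enzyme. For yours, check whether the isomer lags behind the dihydroxy product early on, and try both isomers as substrates. If one grows in storage, show it as a proposed breakdown product until separate evidence supports a direct route.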